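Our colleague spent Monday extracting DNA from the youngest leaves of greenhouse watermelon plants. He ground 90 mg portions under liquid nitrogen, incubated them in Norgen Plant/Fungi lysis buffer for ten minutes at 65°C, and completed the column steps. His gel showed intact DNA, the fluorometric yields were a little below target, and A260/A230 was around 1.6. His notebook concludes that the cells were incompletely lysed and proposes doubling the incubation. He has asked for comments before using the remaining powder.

Low yield does not establish incomplete lysis, because DNA can also be lost by failing to bind. With this CTAB-based kit, the hot incubation may itself be responsible, plausibly by carrying extra polysaccharide onto the silica. His low A260/A230 fits that explanation without proving it.

He should keep the time at ten minutes and lower the temperature to about 25°C. The powder still receives 500 µL Lysis Buffer L, 1 µL RNase A, and 20 seconds of vortexing, with a couple of inversions during incubation. A chilly bench should be avoided because CTAB may precipitate. The later steps need no alteration. For young watermelon leaves, a reasonable expectation is about one and a half times the DNA and somewhat cleaner extracts.

This approach has not been widely replicated, so he should weigh duplicate portions from about ten powders and assign one of each to either temperature. The geometric mean of the unheated-to-heated yield ratios will estimate his gain, and he should recheck purity and integrity. He should not carry the change over to grasses or SDS kits.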